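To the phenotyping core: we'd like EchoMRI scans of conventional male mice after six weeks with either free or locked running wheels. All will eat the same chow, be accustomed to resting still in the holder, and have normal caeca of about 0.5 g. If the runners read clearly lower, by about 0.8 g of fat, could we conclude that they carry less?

Movement is the usual worry with awake scans, but your animals will be trained to stay still. I also considered that we derive one tissue's mass from a whole-body signal, which can sweep in other material, much as scoring rehydration by drink minus urine counts stool water as retained.

For gut contents to distort your comparison, they would need to contribute unequally. That happens with germ-free mice, whose enlarged caeca are variably scored as fat, so that blinded depot dissection is needed. Your groups will be intact animals with similar, normal caeca, for which scanning works well.

So yes, that result would support less fat in the runners. Book the standard live scans, and we'll calibrate as usual and return fat and lean mass. Report the difference in grams with its confidence interval.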